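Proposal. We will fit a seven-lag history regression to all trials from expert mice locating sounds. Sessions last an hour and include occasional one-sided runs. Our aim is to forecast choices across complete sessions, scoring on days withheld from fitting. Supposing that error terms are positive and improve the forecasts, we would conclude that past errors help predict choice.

Review. Overfitting is covered by the withheld days. More interesting is that one estimate spans different behaviours, which misleads whenever it is attributed to just one of them. Disengaged runs can turn engaged switching into pooled repetition, leaving flat positive weights and repetition that deepens over consecutive errors. A claim about strategy would require latent-state separation as its primary analysis.

That reversal may well occur here, but your claim concerns forecasting complete sessions, runs included. An error that merely signals an ongoing run still helps predict the next choice. Your conclusion would stand whatever engaged mice do. Fit all trials as proposed, and compare held-out likelihood with and without the error terms.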